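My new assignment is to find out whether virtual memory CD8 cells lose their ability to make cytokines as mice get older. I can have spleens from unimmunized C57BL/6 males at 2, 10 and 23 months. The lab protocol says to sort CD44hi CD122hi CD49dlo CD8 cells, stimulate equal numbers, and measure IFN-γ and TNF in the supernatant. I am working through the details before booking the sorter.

Equal numbers per well only help if the wells hold the same kind of cell. This gate brings along Ly49+ regulatory cells, and the Helios+ ones make hardly any IFN-γ or TNF. Since they rise until middle age and then fall away, they would dilute each age group differently. I could mistake that for changing function.

I therefore need 14B11, the Ly49C/F/I/H antibody, on a free detector. After selecting live CD3+ CD8β+ singlets and the protocol's gate, I will sort Ly49− and Ly49+ cells apart, judging the boundary from naive CD8 and NK cells. The Ly49− wells will answer my question. I will plate the positives separately and fix a few of each to confirm that Helios tracks with Ly49. Some cytokine from the positives would be unsurprising, because Ly49+ Helios− cells can produce it.

I should request extra 23-month mice, as animals that old vary widely. Not every lab sees the same picture, so I will record each mouse's Ly49+ share and check whether those cells really secrete less.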